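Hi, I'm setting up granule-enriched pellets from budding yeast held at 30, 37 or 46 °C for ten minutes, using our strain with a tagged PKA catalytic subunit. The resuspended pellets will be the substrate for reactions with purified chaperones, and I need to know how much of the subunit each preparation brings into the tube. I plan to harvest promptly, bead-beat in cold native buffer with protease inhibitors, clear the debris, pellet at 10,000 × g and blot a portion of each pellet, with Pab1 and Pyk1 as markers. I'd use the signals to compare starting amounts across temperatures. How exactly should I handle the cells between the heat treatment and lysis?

The usual approach is a quick harvest followed by cold lysis, with the expectation that more of the subunit will sediment after severe heat. The interval before lysis could upset that pattern in two ways. Cells left in medium at a permissive temperature can begin to dissolve their granules, while cells washed in glucose-free buffer can begin a starvation response that redistributes PKA subunits and Pab1, even in the 30 °C sample.

Prompt harvesting and chilling leave little opportunity for recovery. A starvation effect is more plausible because it starts within minutes, and it would matter if the aim were to establish how much subunit heat alone had moved into granules in living cells. Here, however, the quantity needed is how much each pellet carries into a reaction. Any subunit gained or lost during harvesting is gained or lost from both the blotted portion and the portion given to the chaperones. The same holds for differences in breakage or for losses in the clearing spin. Pab1 and Pyk1 can themselves change solubility with heat, so they describe the fractions, while the comparison should rest on equal portions of each preparation.

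Ordinary handling is therefore very likely to be adequate. At ten minutes, spin each culture for about one minute at 3,000 × g, pour off the medium and remove the remaining drops. Put the tube on ice, resuspend the cells immediately in ice-cold lysis buffer with inhibitors, and bead-beat in short bursts with cooling between them. No separate wash or recovery period is needed. Keep the timing the same for all three temperatures, and mix each final pellet suspension thoroughly just before dividing it between the blot and the reactions. The blot signals, read within their linear range, should then give a sound comparison of starting amounts.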